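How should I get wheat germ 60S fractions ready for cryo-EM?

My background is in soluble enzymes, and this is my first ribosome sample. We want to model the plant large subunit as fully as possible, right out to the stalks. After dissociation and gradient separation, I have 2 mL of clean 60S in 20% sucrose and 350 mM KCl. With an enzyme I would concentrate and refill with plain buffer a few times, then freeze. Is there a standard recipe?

Leave out the refills and carry some sucrose all the way to the grid. Washing gives better contrast, but separated subunits may stick together or unravel without sucrose. Milder damage is easy to overlook, since outer rRNA can vanish while the interior reaches around 2 Å, even with a continuous carbon support. Sucrose may shield particles from the concentrator membrane or the air–water interface, so cover both stages.

1. Bring the pool to 12% sucrose and 100 mM KCl with a single sixfold dilution. The rule is diluent = (6 × target − pool)/5. Your 2 mL therefore needs 10 mL of 10.4% sucrose and 50 mM KCl, with 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT.
2. Reduce the volume by ultrafiltration until the subunits are near 2 µM. Snap-freeze whatever you want to store.
3. Make a grid buffer of 20 mM HEPES pH 7.5, 100 mM KCl, 1.5 mM MgCl₂, 0.5 mM spermidine, 0.04 mM spermine and 1 mM DTT. A last-minute tenfold dilution into this yields 200 nM subunits and 1.2% sucrose. If you need a different particle density, correct the sucrose independently.
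4. Glow-discharge thin carbon grids, apply 4 µL at 4 °C, and blot and plunge after 40 seconds.
5. Try a little more and a little less sucrose, weighing aggregation against contrast. The recipe has only modest support, from human 60S, and wheat may differ. Use tomography if you can to see how thick the ice is, how deep particles sit and whether they gather at hole edges.
6. Inspect the stalks and expansion segments separately, noting whether poor ones face the same way and might have touched a surface.

If pieces are missing, repeat with extra sucrose before proposing anything plant-specific. Match particle counts and filter both maps to roughly 6 Å. Regained density suggests preparation damage, although some true movement will persist.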